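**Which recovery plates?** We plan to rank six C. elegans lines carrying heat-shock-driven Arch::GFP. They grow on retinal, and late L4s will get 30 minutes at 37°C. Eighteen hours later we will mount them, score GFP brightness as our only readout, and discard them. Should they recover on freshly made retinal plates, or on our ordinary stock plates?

**Best answer:** On stock plates, a supplement ends before the protein that uses it has been made. A short-lived supply can then vanish unused, leaving protein that is present but inactive. That may well happen to your worms, but it can only mislead you if you measure activity. You are measuring fluorescence, and Arch::GFP is similarly bright with or without retinal.

A paralysis assay would be another matter. Free retinal seems to run short within about 6 hours, while Arch takes about 12 to become fully effective, so feeding only before induction gives essentially no paralysis. Retinal has to be fed while Arch is there.

Since your ranking needs no working pump, use the stock plates. Recover all six lines at 20°C and image them at 18 hours with identical settings.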